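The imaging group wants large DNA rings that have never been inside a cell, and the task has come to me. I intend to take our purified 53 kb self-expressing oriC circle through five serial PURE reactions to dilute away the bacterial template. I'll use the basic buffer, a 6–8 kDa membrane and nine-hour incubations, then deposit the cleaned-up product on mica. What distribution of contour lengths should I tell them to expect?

The transfers that wash out my starting material also amount to a selection for speed. With the copying machinery open to all comers, even an occasional truncated copy is enriched round after round. How bad the mixture gets depends on how many truncated copies the reaction supplies.

An intact ring should measure about 18 µm. In basic buffer, though, smaller circles show up after round two, probably because big ones snap and are ligated shut again. So I'd predict a population of shorter rings by round five, in a proportion I can't forecast. The imaging group might well blame their own sample handling.

I don't have to accept that as the price of working in bulk. With 8% (w/v) dextran 200,000, a circle this size propagates for five rounds with the smaller products suppressed, perhaps because crowding steadies the DNA or the proteins. I'll add it to the reaction and the outer buffer from round one, as I can't count on a late addition to clear anything. I'll check every round on 0.5% agarose and remove the dextran before deposition. Then I can tell them to expect mainly full-length rings, plus some linear DNA and possibly rare deletions that my gel misses.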